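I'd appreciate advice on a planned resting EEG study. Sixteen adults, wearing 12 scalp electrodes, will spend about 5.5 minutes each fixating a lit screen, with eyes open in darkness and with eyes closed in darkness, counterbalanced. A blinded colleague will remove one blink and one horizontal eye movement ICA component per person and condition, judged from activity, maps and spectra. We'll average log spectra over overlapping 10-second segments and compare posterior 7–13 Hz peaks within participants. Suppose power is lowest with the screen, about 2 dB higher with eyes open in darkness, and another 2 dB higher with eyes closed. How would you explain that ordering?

ICA separates the recording into sources with fixed scalp patterns, and removing one subtracts its contribution from each electrode. Blink and horizontal eye movement components are strongly frontal and dominated by slow activity, whereas posterior alpha has a different map and a distinct spectral peak.

With only 12 electrodes and separate decompositions, could cleaning remove different amounts of alpha in each condition? Some leakage is possible, but a 2 dB step means losing about 37% of the power, and 4 dB about 60%. Components carrying that much posterior alpha would be conspicuous to a colleague inspecting maps and spectra. The losses would also have to follow the same order across participants despite blinding. If anything, mistaken removal is likeliest with eyes closed, when there are few blinks to isolate, and that would shrink your effect. Cleaning is therefore an implausible explanation.

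I would read the ordering as graded release of visual cortex from engagement. Fixating a lit screen supplies both visual input and a target for attention, which suppress alpha. Darkness removes these, raising power about 1.6-fold. Closing the eyes raises it by a similar factor again, to about 2.5 times the screen level. Since light is already absent, this second step points to eye closure itself, probably through reduced readiness to see and an accompanying change in arousal.

Report both paired contrasts with confidence intervals, and treat the three conditions as physiologically different resting baselines.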